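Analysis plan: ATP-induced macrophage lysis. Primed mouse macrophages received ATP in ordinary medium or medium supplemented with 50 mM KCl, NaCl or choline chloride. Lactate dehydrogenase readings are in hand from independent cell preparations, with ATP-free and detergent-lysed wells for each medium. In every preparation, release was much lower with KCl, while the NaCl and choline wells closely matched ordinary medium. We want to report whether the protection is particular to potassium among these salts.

Sodium and choline left lysis at its usual level at the very dose where potassium protected. A single concentration becomes misleading when the control salts also suppress death, as they can with amoebae, because all treatments then crowd near the floor and differences in potency disappear. That calls for full titrations. Here the controls show no protection, so the ordinary equimolar comparison answers the question.

For each medium, we will calculate percent lysis as 100 × (ATP signal − ATP-free signal)/(detergent signal − ATP-free signal). Technical replicates will be averaged, making the cell preparation the unit of analysis. We will fit a model with medium as the treatment and preparation as a block, then compare KCl with each other medium using Dunnett's adjustment. We will report these differences with 95% confidence intervals and plot all four conditions.

Reliably lower lysis with KCl than with both controls will be described as potassium-selective protection at 50 mM added. The claim will cover these cells and this trigger, and will not identify a particular channel.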